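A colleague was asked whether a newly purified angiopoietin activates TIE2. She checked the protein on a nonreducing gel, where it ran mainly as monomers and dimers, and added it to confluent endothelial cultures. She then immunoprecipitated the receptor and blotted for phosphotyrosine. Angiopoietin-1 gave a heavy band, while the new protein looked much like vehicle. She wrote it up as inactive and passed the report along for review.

The telling detail is the prevalence of monomers and dimers. A poorly oligomerized angiopoietin may activate only small patches of TIE2 where cells touch, and lysis mixes those patches with all the remaining receptor. If a fraction f of the baseline signal rises k-fold, the blot changes by 1 + f(k − 1). A fourfold rise in a tenth of the signal would thus appear as 1.3-fold. Her heavy control band does not show that she could detect so little.

Before the report goes out, she should measure activation within the junctions.

1. Grow TIE2-expressing cells to confluence on coverslips.
2. Treat for one hour with a dose series starting around a few hundred ng/mL. Include vehicle, angiopoietin-1 and angiopoietin-2, which recruits receptor with little activation.
3. Fix, stain for total TIE2, phospho-TIE2 (Tyr992) and nuclei, and image at identical, unsaturated settings.
4. Outline several hundred contacts per condition between randomly chosen cells, ideally blinded and with the phospho channel hidden.
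5. Subtract background and divide phospho-TIE2 by total TIE2 in each outline. This is the decisive measurement, because receptor accumulation alone can brighten a junction.
6. Run at least three independent experiments, treating each as one replicate. Judge the smallest detectable increase from vehicle variability.
7. Check specificity with TIE2 knockdown or soluble TIE2, and seek functional support, such as TIE2-dependent lumen enlargement in spheroids in fibrin.

If the ratio reproducibly exceeds vehicle while a parallel blot stays nearly flat, she should report weak, junction-localized agonism. She can write "inactive under the tested conditions" only if imaging is also negative and the controls worked. The approach rests on a few ligands in TIE2-overexpressing umbilical vein cells and has no universal cutoff, so she should record her cells, lot and dose. Low oligomerization would remain a plausible but unproven explanation.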